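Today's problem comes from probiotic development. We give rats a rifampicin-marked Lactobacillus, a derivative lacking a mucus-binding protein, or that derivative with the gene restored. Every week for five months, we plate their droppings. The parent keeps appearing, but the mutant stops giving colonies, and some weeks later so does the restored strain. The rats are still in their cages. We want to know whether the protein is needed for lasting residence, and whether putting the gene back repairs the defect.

Ask yourselves what went onto those plates. It was material leaving the rat, so you have measured shedding. A strain can go undetected in feces for two or three months and remain in gut contents, sometimes at ten to a hundred times the fecal detection limit. Your restored strain could even match the parent internally. Stop now, and you may overstate the defect and miss the repair.

So keep every rat, especially the negative ones, to a common endpoint. Take a last fecal sample just before necropsy. Then collect contents separately from the proximal small intestine, ileum, cecum and colon, using clean instruments for each. Why separately? A mutant might survive in the lower gut while faring badly higher up, and pooling would hide that.

Weigh each sample, homogenize it, dilute it and plate it on your usual rifampicin agar. For CFU per gram, multiply colonies by the dilution factor and suspension volume, then divide by the product of plated volume and sample mass. Repeat with one colony to get that sample's detection limit. Scant contents give a higher limit.

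Now compare strains within each segment, reporting loads and the fraction of rats positive. Kruskal–Wallis followed by Dunn's test suits small groups. Judge rescue three times, for shedding duration, internal load and distribution, remembering that a nonsignificant difference does not prove equivalence.

Finally, pair each rat's last fecal count with its segment counts. Where only the gut is positive, confirm the colonies' identity and call it carriage without detectable shedding. If your selection ever relies on a plasmid, check for its loss using a chromosomal marker. Where every segment is negative, say undetected at those sites and limits.

The evidence here is narrow, coming from one enterobacterial background in mice, and the cause is unsettled. Your paired samples will tell you how far it applies to Lactobacillus in rats.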